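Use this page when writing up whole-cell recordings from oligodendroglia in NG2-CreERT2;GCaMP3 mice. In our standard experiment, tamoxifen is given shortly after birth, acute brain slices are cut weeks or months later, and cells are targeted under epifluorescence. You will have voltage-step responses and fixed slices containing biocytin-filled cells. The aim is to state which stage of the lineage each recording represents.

Most people first stain for CC1 and NG2, then call every linear, CC1+/NG2− cell from an adult mature. This overstates maturity. Differentiating cells already share those features, and GCaMP3 fluorescence declines as maturation proceeds. Myelinating cells can therefore be almost entirely missing from your recordings, even three months after tamoxifen.

1. Start by treating visible cells with that profile as differentiating. The animal's age tells you what the tissue contains, but brightness determines what you patch.
2. Stain for myelin basic protein (MBP) in addition to CC1 and NG2, because those two cannot separate the later stages. Divide markers among cells if channels are limited.
3. Use 1% Triton and leave slices in primary antibody for four nights, since thick tissue is hard to penetrate. Trust an MBP-negative cell only if myelin at its depth is stained.
4. Collect confocal sections about 0.3 µm apart and inspect them individually. A projection can make a passing sheath look like part of your cell.
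5. Assign stages from the combined evidence, since physiology alone is insufficient. Precursors are NG2+/CC1−, with rectification and sodium currents. Premyelinating cells are CC1+/NG2− and linear, with ramified, MBP-negative branches. Myelinating cells have filled processes continuous with MBP+ sheaths, which overrides step 1.
6. Where MBP and sheath evidence are lacking, write "differentiating (putatively premyelinating) oligodendrocytes." Mention selection by live fluorescence so that readers can judge the sample.
7. Amplify the reporter with anti-GFP in fixed sections and compare stages with your recordings. Myelinating cells seen only after amplification support selection bias. This check matters because the dimming has not been quantified or explained, and should not be assumed for other indicators or tdTomato.
8. If you need myelinating cells, switch to a reporter verified to stay bright in them. Their absence from your recordings does not mean that the tissue lacks them.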